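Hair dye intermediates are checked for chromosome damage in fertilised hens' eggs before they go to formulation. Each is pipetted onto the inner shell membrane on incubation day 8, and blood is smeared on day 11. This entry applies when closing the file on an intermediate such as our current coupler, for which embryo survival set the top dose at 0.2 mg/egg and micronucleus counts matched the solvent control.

1. Withhold the negative. When toxicity caps dosing below 1 mg/egg, embryos may die before micronuclei can rise.
2. Repeat range-finding with one day-9 application, going past 2 mg/egg if soluble. Older embryos may tolerate two to ten times more, an advantage the old doses would waste.
3. Test at least three doses up to the new limit (40% viability or better), with solvent and positive controls. Dose once, since daily dosing has no demonstrated detection advantage.
4. Sample on day 11. Evidence for this retest is limited, so confirm that any increase is dose-dependent or reproducible.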